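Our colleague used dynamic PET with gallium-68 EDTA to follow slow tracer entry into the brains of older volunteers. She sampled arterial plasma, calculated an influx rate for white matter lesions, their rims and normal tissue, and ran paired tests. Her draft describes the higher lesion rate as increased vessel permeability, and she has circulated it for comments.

The claim goes too far, because a Patlak influx slope reflects permeability times vessel surface in PET too. She should estimate plasma volume (vp) from the intercept and fit repeated-measures models of `slope ~ region` and `slope ~ region + vp`, reporting vp, its effect and both sets of contrasts with confidence intervals. Reports on lesion and rim vp are inconsistent, so she should inspect her own. Even a contrast that adjustment eliminates leaves leakier vessels possible, since lesions can have fewer, broader vessels, whose volume overstates their surface.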